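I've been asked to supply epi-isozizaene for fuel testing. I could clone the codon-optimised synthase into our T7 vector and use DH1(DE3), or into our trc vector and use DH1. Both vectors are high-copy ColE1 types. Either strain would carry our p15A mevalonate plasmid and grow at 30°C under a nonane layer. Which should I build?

Product building up in the cells is the obvious concern, but the nonane will draw it off. What really separates these designs is the strength of the last step in a heavily supplied route. Underpower that step and the intermediate pools, perhaps inhibiting its own synthesis too.

My pool would be farnesyl diphosphate, which inhibits mevalonate kinase, so weak synthase expression probably hurts upstream as well. With trc I'd still see product and think all was well, while growing about three flasks for every one I needed.

I'll take T7 in DH1(DE3), since many copies of an optimised gene don't make trc sufficient. The synthase goes on that plasmid alone, and the pathway stays moderate under lacUV5. I expect roughly triple the titre for this enzyme, without assuming that for the next. To confirm it, I'll put the trc construct in DH1(DE3) too, and compare at 24, 48 and 72 hours before touching the medium.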